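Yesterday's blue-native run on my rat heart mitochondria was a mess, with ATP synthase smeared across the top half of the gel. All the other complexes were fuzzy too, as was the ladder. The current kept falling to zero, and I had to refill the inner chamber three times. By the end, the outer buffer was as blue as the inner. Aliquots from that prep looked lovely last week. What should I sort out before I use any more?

Your inner chamber was leaking. Blue cathode buffer escaped into the outer tank, and each time the level fell below the wells, the circuit broke. The fuzzy ladder and last week's good result both point to the run, so your remaining aliquots are very probably fine.

The usual culprit is a badly seated cassette or buffer dam. Reassemble with the short plate facing inwards, the correct dam and the clamp fully closed. If it still leaks, clean the gasket and check whether it is reversed, nicked or flattened, then inspect the cassette and core for cracks. Replace anything damaged, or borrow another tank.

Before loading, fill only the inner chamber and leave it for 10 to 15 minutes with the outer tank dry. The level should hold, with nothing collecting underneath.

Make fresh cathode and anode buffers, since yesterday's have mixed, and run the ladder alone or with an expendable sample. Run cold at about 100 V until it enters the gel, then use your usual settings. A gradual fall in current to a few milliamps is normal, but a sudden drop to zero is not.

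Once the ladder is sharp and the level holds, thaw a fresh aliquot rather than reusing yesterday's solubilised leftovers.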